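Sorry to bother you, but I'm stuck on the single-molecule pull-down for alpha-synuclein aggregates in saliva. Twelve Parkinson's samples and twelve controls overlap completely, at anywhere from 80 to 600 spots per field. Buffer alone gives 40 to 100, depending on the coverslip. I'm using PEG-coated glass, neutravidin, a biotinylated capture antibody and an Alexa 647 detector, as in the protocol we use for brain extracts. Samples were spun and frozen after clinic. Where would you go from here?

I'd pause the patient comparison and find out how many of those spots are really alpha-synuclein. My best bet is nonspecific binding, because mucins stick to surfaces and trap antibodies, and a buffer blank won't reveal that. Next come variation in the saliva itself and between coverslips.

Make one high-count and one low-count pool. On the same coverslip, run each with the full assay, an isotype capture antibody, no detector, and after alpha-synuclein immunodepletion alongside a mock depletion. Add sonicated fibrils spiked into saliva and buffer, then repeat on a second coverslip.

If counts persist with isotype capture or after depletion, work on background. Try saliva at 1:2, 1:5 and 1:20, block with 1% BSA, wash with 0.05% Tween and titrate the detector down to around 1 nM or below. Spots without detector indicate fluorescent debris, which needs better clarification. Poor spike recovery means saliva is masking capture, and dilution should help there too. Spin the detector at about 15,000 g for ten minutes before use, since antibody clumps look just like aggregates, and reject coverslips with high blanks.

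If the signal is specific, look at collection. Use morning passive drool after an hour without food, drink or toothbrushing, keep it on ice with protease inhibitors, exclude bloody samples, and standardise the spin and time to freezing. Check a fresh pellet once, in case you're discarding aggregates with the mucus. Record flow rate and total protein, because people with Parkinson's often produce less saliva.

Once the pools read at least three times their isotype controls and repeat within about 20%, rerun the samples blind, with both groups and a reference pool on every coverslip. If they still overlap, try an aggregate-selective antibody or seed amplification, as total counts may simply not differ in saliva.

You can start today by comparing spot brightness in your existing images, donor by donor. A small population of large, bright aggregates could be hidden in the totals.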